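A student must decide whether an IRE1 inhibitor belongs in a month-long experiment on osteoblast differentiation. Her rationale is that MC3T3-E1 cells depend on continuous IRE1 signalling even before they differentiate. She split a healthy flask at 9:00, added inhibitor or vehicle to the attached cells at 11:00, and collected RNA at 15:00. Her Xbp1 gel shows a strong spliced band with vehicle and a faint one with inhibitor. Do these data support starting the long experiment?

A hasty reading would mistake a temporary response to passaging for continuous IRE1 activity, and commit a month's work on that basis.

**Question 1. What does the vehicle lane represent?**

It represents cells six hours after plating. In MC3T3-E1 cells, replating alone causes substantial Xbp1 splicing that peaks at about that time and returns to baseline by 24 hours. The inhibitor may well work, but the gel cannot show how active IRE1 is at rest. Dissociating with EDTA would not fix this, because the response tracks attachment and spreading. Plastic without tissue culture treatment only roughly halves it.

**Question 2. How should she repeat the measurement?**

Above all, she should seed at least 24 hours before adding anything, since attachment does not demonstrate recovery. The density should allow for daily doubling without reaching confluence. She should keep the surface and time since plating identical across conditions and record both.

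She should then harvest inhibitor and vehicle wells together, including a positive control such as 2 mM DTT for six hours. After amplifying across the 26-nucleotide intron, she should calculate S/(S + U), where S and U are the spliced and unspliced band intensities, and report control fractions alongside fold changes.

**Question 3. When can she trust the baseline enough to decide?**

Her vehicle wells should resemble a subconfluent culture left undisturbed for about 48 hours. If they show more splicing, she should lengthen recovery. Only splicing that persists in rested cells supports continuous activity, and dependence on it would still need testing.

Recovery between 9 and 24 hours is unmapped. To shorten the wait or change the line or surface, she should sample untreated cells at 3, 6, 9 and 24 hours and at her intended treatment time, in three independent experiments. Treatment should begin only after splicing has settled, because a low early reading may precede the peak.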